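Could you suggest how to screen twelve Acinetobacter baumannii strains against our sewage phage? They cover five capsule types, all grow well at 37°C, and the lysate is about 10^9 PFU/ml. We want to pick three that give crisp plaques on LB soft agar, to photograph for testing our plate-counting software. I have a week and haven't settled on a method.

When sorting candidates, I first ask whether the easy readout demands more than the property being sought. If so, good candidates get thrown away. Host-range surveys in this species have that trouble, because a phage can multiply in broth on a strain whose lawn shows no plaques.

For that error to arise, though, there must be a gap between what you want and what you score. You want visible plaques. A strain that supports the phage only in liquid gives your camera nothing to count, and you would be right to reject it.

Spot tenfold dilutions on a lawn of each strain, using the agar you will photograph, and incubate overnight. Drop those with no effect or only diffuse clearing, and keep the three with the sharpest separate plaques.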